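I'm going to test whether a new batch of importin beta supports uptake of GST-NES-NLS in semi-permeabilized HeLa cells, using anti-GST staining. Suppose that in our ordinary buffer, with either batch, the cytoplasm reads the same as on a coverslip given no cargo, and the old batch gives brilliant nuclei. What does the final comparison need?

These images arise from antibody finding whatever cargo is left after washing, inside or outside the nucleus. When the outside signal obscures import, 0.01% Triton X-100 in the transport mix lowers it, and is worth adding along with a check of nuclear integrity. Here, though, the cytoplasm would already be at the no-cargo level, leaving nothing for Triton to improve. I'll keep our detergent-free buffer, run the old and new importin beside a reaction lacking it, and compare nuclear brightness at the same exposure.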